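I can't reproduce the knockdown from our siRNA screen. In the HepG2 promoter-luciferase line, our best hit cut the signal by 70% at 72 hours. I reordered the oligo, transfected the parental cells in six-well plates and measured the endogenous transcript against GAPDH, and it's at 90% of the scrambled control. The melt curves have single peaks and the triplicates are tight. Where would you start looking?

I would start with cell number in the screen. An siRNA that kills or slows HepG2 cells can cut raw luciferase by 70% at 72 hours while barely changing a transcript normalized to GAPDH. Look for viability data from the screen, and see whether your six-well RNA yields were lower than scrambled.

Next comes poor delivery in the larger format, since HepG2 cells clump and transfect unevenly. Reverse transfect a single-cell suspension with 10 to 20 nM siRNA, include a validated positive control, and look for at least 70% knockdown. If your hit targets an upstream regulator, measure that gene's mRNA too.

The third possibility is a reporter-specific effect, either off-target silencing of luciferase or a promoter fragment that behaves differently from the native gene. A constitutive luciferase control helps separate these.

One experiment should sort most of this out. Transfect reporter and parental cells side by side with the hit, two independent siRNAs and your controls, first confirming that the reorder matches the screen's sequence and chemistry. Read luciferase and viability at 72 hours, and RNA at 48 and 72. If light falls in step with viability, or only the original oligo works, drop the hit. If several oligos reduce light per cell, measure the endogenous pre-mRNA with intronic primers, since a stable message can hide reduced transcription.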